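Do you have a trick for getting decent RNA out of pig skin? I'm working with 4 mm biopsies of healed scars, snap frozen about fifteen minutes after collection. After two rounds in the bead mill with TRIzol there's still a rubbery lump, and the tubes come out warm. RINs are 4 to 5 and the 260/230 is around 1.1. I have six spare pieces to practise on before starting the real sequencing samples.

The trick is to powder the biopsy frozen before it meets the TRIzol. Beads bounce off scar collagen, so the RNA inside that lump is probably degrading as the tube warms.

Trim off the fat on dry ice, crush the tissue in a pulveriser or mortar chilled with liquid nitrogen, and tip 30 to 50 mg straight into 1 mL of TRIzol. Cutting 20 µm cryosections into TRIzol also works well. Mill with steel beads for two or three 20 second bursts, with a minute or two on ice between them.

Spin at 12,000 g for 10 minutes at 4°C and leave the debris and fat behind. Add 200 µL of chloroform, separate the phases, mix the aqueous layer with an equal volume of 70% ethanol and load it onto a silica column. Include DNase and an extra final wash, since your 260/230 probably reflects guanidine carryover. If yields are poor, try a fibrous tissue kit with proteinase K.

Try two spares first, alongside a cell pellet to check your reagents, aiming for RINs of 7 or more. Fifteen minutes before freezing is unlikely to be the main problem, but if fully dispersed tissue still gives 4 to 5 and the cells are fine, suspect collection or storage. In that case, use ribosomal depletion libraries, which generally work well with a DV200 above 50%.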